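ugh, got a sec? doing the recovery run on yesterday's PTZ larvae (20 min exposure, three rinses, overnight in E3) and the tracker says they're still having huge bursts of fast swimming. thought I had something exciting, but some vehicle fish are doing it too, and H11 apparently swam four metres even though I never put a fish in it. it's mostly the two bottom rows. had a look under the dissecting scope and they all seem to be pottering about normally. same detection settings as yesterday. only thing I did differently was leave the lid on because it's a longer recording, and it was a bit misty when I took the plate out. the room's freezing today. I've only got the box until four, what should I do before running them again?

It's almost certainly condensation on the lid. The tracker is jumping between droplets and fish, which explains the vehicle bursts and four metres from an empty well.

Run with the lid off, as you did yesterday. Top up the wells evenly with E3 at 28°C, wipe the underside of the plate and check the stage for moisture. Once the plate is in position, capture a fresh background if your software uses one, and keep the detection thresholds the same so the days stay comparable.

During your usual acclimation, record five minutes and watch the live overlay, especially the bottom rows. If H11 reads zero and the markers stay on the fish, go ahead. If it still moves, check that the well grid lines up, then look for bubbles or reflections. Evaporation over an hour or two is usually tolerable. If you need the lid, dry it, warm it and warm the room too, or it will fog again. If time is tight, shorten the recording and keep the acclimation.

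Save the first run but exclude the whole thing, since lighter misting could have affected the other rows, and note the new time since washout. Any bursts in the rerun are worth checking on the video before you get excited.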